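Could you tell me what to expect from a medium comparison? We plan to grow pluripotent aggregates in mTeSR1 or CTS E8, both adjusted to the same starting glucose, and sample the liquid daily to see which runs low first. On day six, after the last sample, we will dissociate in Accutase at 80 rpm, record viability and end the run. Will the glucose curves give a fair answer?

The usual objection is that one recipe simply contains more sugar, but you have matched that.

What catches my eye is a rough collection step followed by a measurement on whatever comes through. Anything destroyed on the way is missing from the result, so totals fall while the remainder looks sound. After a medium change, stirred dissociation can lose 30–70% of the cells, probably through shear, with viability still above 80%.

That could well happen in your vessels. To mislead you, though, it must come before the measurement you care about, or supply cells for a later one. Your glucose samples are all drawn beforehand, and nothing is reseeded.

Expect glucose to fall between feeds, more steeply as the cultures grow. I can't predict which medium will run low first, but the harvest cannot alter that ranking. Run it as planned and compare the curves directly.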